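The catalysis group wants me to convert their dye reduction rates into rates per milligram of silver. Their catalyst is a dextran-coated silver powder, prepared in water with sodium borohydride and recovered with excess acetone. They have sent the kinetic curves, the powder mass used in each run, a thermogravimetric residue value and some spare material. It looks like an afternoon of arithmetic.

Before dividing, I should ask where the boron went. It became borate, and acetone may have collected that along with the catalyst, however often they repeated the precipitation. Dextran burns off, whereas sodium borate persists. Using the residue could inflate my denominator and make the silver seem less active than it is.

I'll have weighed spare material dissolved in nitric acid and its silver fraction measured by plasma emission. Each rate then gets divided by powder mass times that fraction. Until then, my residue-based activities are only lower limits.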